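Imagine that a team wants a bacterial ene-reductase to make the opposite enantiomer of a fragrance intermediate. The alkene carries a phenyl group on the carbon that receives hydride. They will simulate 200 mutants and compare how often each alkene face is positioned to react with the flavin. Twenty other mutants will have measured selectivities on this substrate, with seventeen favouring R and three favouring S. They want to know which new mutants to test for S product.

**1. Why not simply keep the mutants with more S-forming frames?**

This is near-attack counting, which can discard the very reversals being sought. It misidentifies the major enantiomer about half the time when limonene epoxide hydrolase acts on cis-stilbene oxide, and longer or more numerous runs don't fix that. Failure in ene-reductases is not established, but a phenyl on the reacting carbon is reason to check.

**2. What would count as passing that check?**

Run the unchanged protocol on the twenty known mutants. Answering R every time scores 85% while finding no S producer. The counts must beat that baseline and recover mutants of both kinds.

**3. What should the team do if the counts fail?**

They could compare competing DFT transition states for a short list, taking only the direction from whichever lies lower. The evidence is sparse, comes from another enzyme and covers only strong selectivity, so known R and S mutants must test that approach too. They should keep all 200 candidates eligible and settle their choice by measuring enantiomeric excess.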